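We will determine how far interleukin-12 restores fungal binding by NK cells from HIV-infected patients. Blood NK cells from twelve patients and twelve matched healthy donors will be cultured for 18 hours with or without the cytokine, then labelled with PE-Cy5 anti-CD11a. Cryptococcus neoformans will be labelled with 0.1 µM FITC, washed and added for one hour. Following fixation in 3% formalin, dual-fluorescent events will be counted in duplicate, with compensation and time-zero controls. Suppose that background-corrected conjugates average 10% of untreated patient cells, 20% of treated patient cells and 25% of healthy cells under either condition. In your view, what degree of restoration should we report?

Consider first what the yeast goes through. It meets a brief pulse of dilute FITC, which attaches to some accessible amines, and is then washed. Could that change what an NK cell recognises? Its capsule and wall are largely polysaccharide, with few sites for FITC to react, and 0.1 µM is a very light label, unlikely to mask many ligands or harm so robust an organism. Binding also does not require vigorous growth. Since every tube receives the same preparation, the label would have to affect patient, treated and healthy cells differently to distort the recovery much. That is unlikely.

The NK cell, meanwhile, spends 18 hours responding to interleukin-12, long enough to change its receptor expression. Those changes should outlast staining and an hour with yeast, even after the cytokine is washed away. It then meets its target carrying antibody on CD11a, part of the adhesion molecule LFA-1. A blocking clone could matter with tumour targets, but Cryptococcus has no ICAM-1, and NK recognition of it relies substantially on other receptors, such as NKp30. All groups carry the same antibody, and healthy cells still bind well, so interference is unlikely to explain a doubling confined to patient cells. Formalin then preserves the contacts, while your time-zero controls account for incidental associations and coincident events.

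I would report substantial but partial restoration. Interleukin-12 doubles patient conjugates from 10% to 20%, closing 10 of the 15 percentage points separating them from healthy cells, or about two-thirds of the deficit. Equivalently, binding rises from 40% to 80% of the healthy level, with a five-point gap remaining and no change in healthy cells. Give the two-thirds figure with its donor-level confidence interval, and describe it as restored binding, since killing was not measured.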